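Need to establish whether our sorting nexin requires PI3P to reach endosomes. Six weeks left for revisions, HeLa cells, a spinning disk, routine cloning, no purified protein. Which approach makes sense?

I'd combine acute VPS34 inhibition with a binding pocket mutant, which together test both the lipid and its recognition.

Image your GFP-tagged protein live at low expression, add 1 µM VPS34-IN1 or SAR405, and follow for an hour alongside DMSO. Coexpress a little mCherry-2xFYVE to confirm PI3P loss. Release followed by recovery after washout is strong evidence.

Start cloning now, changing only the conserved PX arginine that contacts the 3-phosphate to glutamine, and check expression by blot. Presumed pocket residues can also support protein binding, so combining substitutions can overstate the lipid's role. Quantify endosomal over cytosolic intensity in three experiments, using internalised far-red transferrin as the mask, since EEA1 itself needs PI3P.

If release is only partial, suspect an additional anchor. If the mutant loses much more endosomal signal than drug-treated wild type, check by co-immunoprecipitation whether it has also lost a partner of the PX domain before crediting PI3P. Rapamycin-induced recruitment of MTM1 to endosomes is a good alternative if reviewers want depletion independent of kinase inhibitors.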